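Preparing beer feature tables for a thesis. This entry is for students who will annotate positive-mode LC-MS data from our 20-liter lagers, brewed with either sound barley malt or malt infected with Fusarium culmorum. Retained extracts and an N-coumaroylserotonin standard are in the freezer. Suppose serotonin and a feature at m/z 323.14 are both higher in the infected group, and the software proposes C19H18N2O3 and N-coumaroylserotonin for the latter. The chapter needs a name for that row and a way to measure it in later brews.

1. Leave the proposed name out of the table for now. In small-scale lager from barley heavily inoculated with F. culmorum, this feature is not N-coumaroylserotonin. It has the same formula and a similar MS/MS spectrum, and the accompanying rise in serotonin makes the wrong name look convincing.

2. Split an infected-malt beer extract into two portions and spike one with the authentic standard. This lets you compare the compounds in the same matrix.

3. Record LC-MS/MS of m/z 323.14 for both portions under identical conditions. Keep full fragment spectra, because precursor mass cannot distinguish isomers and a single transition shows only the fragment you chose.

4. Compare retention and the acyl ion. This is the deciding step. The standard gives the coumaroyl ion at 147.04, while the lager compound elutes at another time and gives 131.05. Inspect these ions yourself, as an overall similarity score can conceal the difference.

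5. Name the row from that comparison. If the native peak matches the standard in retention and diagnostic fragments, accept N-coumaroylserotonin and base the assay on the standard. If it elutes apart and gives 131.05, exclude that name and enter "putative oxygenated cinnamoyl-serotonin derivative." The ion at 131.05 fits cinnamoyl, which has one oxygen fewer than coumaroyl, so that oxygen likely sits on the amine half. The word "putative" is needed because another oxidized tryptamine would fit as well as an oxygenated serotonin.

6. For a peak giving 131.05, try 323.1 → 131.05 as the first transition for later brews. It comes from the sample's own spectrum, whereas 323.1 → 147.04 could perform well on the standard and miss your compound.

7. Run the candidate transition on beers from sound and infected malt, since seeing a fragment in a spectrum does not establish an assay's sensitivity or selectivity. Commit the later brews to it when it passes that check.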